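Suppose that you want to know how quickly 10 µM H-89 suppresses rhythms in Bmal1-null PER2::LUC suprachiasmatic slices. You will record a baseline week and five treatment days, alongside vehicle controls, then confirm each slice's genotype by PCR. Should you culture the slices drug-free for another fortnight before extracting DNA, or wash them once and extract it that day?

Solvent effects are the obvious concern, but the vehicle controls cover them.

The plan also withdraws an inhibitor from impaired tissue, which may not restart as readily as normal tissue. After prolonged H-89, these mutants usually need a second medium change to regain rhythms, for unknown reasons, whereas wild types recover immediately. That misleads only when a conclusion depends on activity after withdrawal.

Here every relevant trace is complete before the wash. The slices may well remain arrhythmic, but their genotype will be the same either way, so another fortnight cannot alter the answer. Measure the onset of suppression against baseline and vehicle traces, wash once, and extract the DNA that day.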